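Only about half an electronvolt separates the main X-ray absorption peaks of certain divalent holmium complexes and their trivalent precursors. The extra electron barely disturbs the atom's core, so a sound sample appears oxidized. A faint shoulder, present only in the trivalent form, distinguishes them.

Native gels pose a similar difficulty. The enzyme SOD1, fused to EGFP, migrates close to the untagged SOD1 of mouse cells, and borrows credit for its activity. Changing the tag pulls them apart. In each case, position along one axis conceals a difference in identity.

Worked case.

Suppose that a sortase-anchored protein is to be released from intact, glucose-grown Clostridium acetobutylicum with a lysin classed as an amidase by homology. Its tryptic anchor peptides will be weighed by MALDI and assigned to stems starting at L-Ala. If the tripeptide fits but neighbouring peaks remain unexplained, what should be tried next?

The successful fit is itself just a position on an axis, and an unlisted species there would be absorbed into the listed one. Here the hidden counterpart is a tetrapeptide without its opening alanine, which would inflate the tripeptide's share and misplace the cut. Because their formulas are identical, retagging would shift both equally. A distinguishing feature, like the shoulder, must come from fragmentation.

Intact C. difficile treated with the presumed amidase CD27L can yield just such stems, beginning at D-Glu with alanine C-terminal. The enzyme responsible is unknown, and trimming in another species needs testing. Recalculate the candidates 71.037 Da lighter per stem, and compare them with the unexplained peaks. Then fragment the apparent tripeptide. Losses of 71.037 and 200.080 Da would support the original assignment. Loss of 129.043 Da with alanine retained, together with loss of 89.048 Da, would place Glu first and alanine last.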